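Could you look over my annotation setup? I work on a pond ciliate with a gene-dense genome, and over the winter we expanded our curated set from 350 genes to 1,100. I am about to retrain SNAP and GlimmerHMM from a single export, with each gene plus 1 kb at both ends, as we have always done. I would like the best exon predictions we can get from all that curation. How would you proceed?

The DNA at those ends is training data too, because it shapes the intergenic model that candidate exons compete against. For SNAP, a full kilobase could cancel your winter's gains, costing up to ten or so exon points. GlimmerHMM may even like it slightly.

Hold back some genes for tuning, and write out the others three times, with 250, 500 and 1,000 bases at each end. Train both tools on all three, then let each keep whichever version best reproduces the held-back exons exactly. Do run this check, as the evidence is slim and ciliates may differ.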